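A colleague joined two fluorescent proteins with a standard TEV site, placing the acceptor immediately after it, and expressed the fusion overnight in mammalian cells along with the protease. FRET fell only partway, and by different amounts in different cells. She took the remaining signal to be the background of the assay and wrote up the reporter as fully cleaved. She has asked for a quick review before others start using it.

Put a charged spacer of about ten residues, such as FLAG, between the site and the acceptor, keeping glycine directly after the cut. The supposed background is probably intact reporter. An adjacent fold seems to hinder the protease enough that most substrate can outlast an overnight incubation, whereas a spacer can bring cleavage close to completion.

To verify this, obtain per-cell FRET efficiencies corrected for bleed-through and direct acceptor excitation. Divide the value with protease by the value without it to get R, roughly the uncut fraction. Titrate the protease plasmid, reading a continuing fall with broad scatter as unfinished cleavage, and compare both versions at an equal, subsaturating dose.

Watch the calibrated donor-to-acceptor ratio as well, since a rise suggests that freed acceptor is being degraded. Resist swapping glycine for methionine to protect it. That change is tolerated in vitro but can almost stop an already slow reaction.

Few constructs support this advice, so share the reporter only after modest protease gives uniformly near-zero R and a ratio near one.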